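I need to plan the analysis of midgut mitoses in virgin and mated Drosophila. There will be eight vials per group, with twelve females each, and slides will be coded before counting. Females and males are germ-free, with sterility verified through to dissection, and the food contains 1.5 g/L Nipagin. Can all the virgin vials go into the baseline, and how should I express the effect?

Biased counting is the usual objection, but the coded slides deal with it. What makes me pause is that only one group will share its home with offspring, and unequal living conditions can shift a baseline. In ordinary cultures, virgin food can develop slime, probably because no larvae disturb it, and the resulting gut renewal can conceal a mating effect.

That requires living microbes, however, and these cultures have none, even after the males are added. I have no reason to raise the preservative or budget for slimy vials.

All eight virgin vials can therefore go in. I'll dissect both groups at the same age, at a fixed time after mating, and average the counts within each vial. Then I'll report the mated/virgin ratio and its confidence interval, with eight replicates per group and the absolute counts alongside.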